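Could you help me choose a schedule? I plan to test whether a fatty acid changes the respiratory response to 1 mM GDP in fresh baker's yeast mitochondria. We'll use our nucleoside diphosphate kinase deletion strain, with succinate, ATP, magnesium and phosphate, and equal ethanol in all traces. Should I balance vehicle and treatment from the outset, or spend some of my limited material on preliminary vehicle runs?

Solvent effects would be most people's worry, but your ethanol is matched. What catches my eye is that the opening measurement would count as an ordinary replicate. A response that occurs only once biases whichever group receives it, however well the order is balanced. In wild-type mitochondria, GDP can raise respiration about 2.3-fold first and about 1.25-fold for hours afterwards, so one records the first trace separately and confirms the plateau.

That stimulation, though, requires the kinase to make ADP from ATP and GDP. Your strain lacks the enzyme, so there is no such stimulation to shrink, and GDP may instead lower respiration by roughly 10–15%. Take your first option. Balance the order from the outset, subtract each trace's own baseline, and put the material into replicates.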